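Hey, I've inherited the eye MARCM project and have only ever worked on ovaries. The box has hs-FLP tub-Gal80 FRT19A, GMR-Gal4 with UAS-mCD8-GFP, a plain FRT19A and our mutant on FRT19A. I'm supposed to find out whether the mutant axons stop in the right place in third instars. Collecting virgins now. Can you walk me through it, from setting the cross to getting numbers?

Cross mutant FRT19A/balancer virgins to hs-FLP tub-Gal80 FRT19A males carrying GMR-Gal4 and UAS-mCD8-GFP, with plain FRT19A virgins in parallel. If your stocks are separate and the driver and reporter are autosomal, first cross Gal80 virgins to driver males and use their sons.

Use about ten virgins and five males at 25 degrees, flipping daily. At 24 to 48 hours after laying, heat shock for an hour in a 37 degree water bath. Around day five, pick wandering females with patchy GFP in their eye discs. Larvae lacking Gal80, including males, glow throughout the eye field if they inherit the driver and reporter.

Dissect brains with eye discs attached, keeping the mouth hooks as a handle because the optic stalk tears easily. Fix in 4% formaldehyde for 20 minutes, stain with anti-GFP and 24B10 (about 1:50) for all photoreceptor axons, mount with spacers and take 1 micron stacks.

Expect Bolwig's nerve, the larval optic nerve, to be green despite Gal80, and confirm this in unshocked females of the same genotype. It runs through the stalk and past the lamina, mimicking an overshooting bundle, so exclude it and count only axons traceable to green cell bodies in the disc.

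R1 to R6 stop in the lamina, while R7 and R8 continue to the medulla, so green axons there are normal. Score lamina gaps and thickened medulla bundles blind in about 20 animals per genotype with similar clone sizes, then compare the fractions affected using Fisher's exact test. If you suspect overshoot, confirm with Ro-tau-lacZ, which marks R2 to R5 but also Bolwig's nerve.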